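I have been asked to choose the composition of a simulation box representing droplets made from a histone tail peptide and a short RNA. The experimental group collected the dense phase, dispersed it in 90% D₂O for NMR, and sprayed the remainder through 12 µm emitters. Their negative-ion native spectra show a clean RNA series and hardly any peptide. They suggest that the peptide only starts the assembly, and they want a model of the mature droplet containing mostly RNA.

The whole model depends on the peptide really being scarce, and these spectra cannot establish that. In negative mode, D₂O can almost eliminate peptide signals while sparing RNA, probably by spreading the peptide over many sodium adducts. Even an equimolar mixture could look like this. Positive charge is not a sufficient explanation either, since basic peptides can give strong anions from H₂O.

Before building anything, I will request the following work.

1. The priority is the same material at the same concentration in H₂O, sprayed through the same size of emitter. Matched portions at about 10, 25, 50 and 90% D₂O will show the trend.
2. Each portion needs replicate runs, with both polarities taken from one emitter without retuning.
3. For each component and polarity, I will calculate loss = (S/N in H₂O)/(S/N in D₂O), where S/N is the signal-to-noise of the strongest peak.
4. I will count sodium adducts at spacings of about 22/z, or 21/z where sodium displaces deuterium. Growing adduction and a much larger loss in negative mode would implicate the solvent.
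5. They should try recovering the peptide with roughly 1 µm emitters, ammonium acetate or in-source activation near 100 V, depending on their instrument. Recovery will be partial, and activation may break complexes.

If the peptide appears in H₂O, their argument for a nearly pure RNA droplet falls away. I still cannot take molecule counts from that spectrum, because there the peptide can mask RNA. Nor can I scale up the old intensities by a loss factor. The effect is documented for only a few analytes, and its size depends on buffer and emitter.

I will therefore set the ratio by quantitative NMR of the dissolved dense phase, using fully relaxed signals from nonexchanging protons and dividing each integral by its proton count. The box can wait for that number.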